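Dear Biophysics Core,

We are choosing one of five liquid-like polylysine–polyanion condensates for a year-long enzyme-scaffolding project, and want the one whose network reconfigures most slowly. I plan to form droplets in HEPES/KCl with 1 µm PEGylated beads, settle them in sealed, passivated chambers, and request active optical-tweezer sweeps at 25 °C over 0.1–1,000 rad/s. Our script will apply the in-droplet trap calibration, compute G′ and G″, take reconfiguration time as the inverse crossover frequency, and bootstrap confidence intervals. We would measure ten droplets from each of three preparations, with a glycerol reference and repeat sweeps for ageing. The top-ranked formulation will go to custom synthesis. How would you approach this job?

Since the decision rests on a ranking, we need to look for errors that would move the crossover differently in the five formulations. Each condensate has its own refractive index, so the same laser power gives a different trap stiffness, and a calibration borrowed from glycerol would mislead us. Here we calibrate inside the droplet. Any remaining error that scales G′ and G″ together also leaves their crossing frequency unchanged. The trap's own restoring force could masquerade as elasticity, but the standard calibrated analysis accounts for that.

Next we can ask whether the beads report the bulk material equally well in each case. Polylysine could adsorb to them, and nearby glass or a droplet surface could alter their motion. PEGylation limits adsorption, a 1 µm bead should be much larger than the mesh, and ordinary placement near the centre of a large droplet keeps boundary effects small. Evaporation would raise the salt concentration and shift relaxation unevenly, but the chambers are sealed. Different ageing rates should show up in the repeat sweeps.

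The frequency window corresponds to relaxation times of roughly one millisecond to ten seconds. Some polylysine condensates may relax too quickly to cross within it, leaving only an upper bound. That bound applies only to the crossover time, though, so is that really the network's time? The two coincide for one Maxwell mode. Our condensates may have fast conformational motion as well as slow exchange of partners, and the fast mode's dissipation can hold G″ above G′ well past the slow relaxation. For two well-separated modes, once the fast viscosity exceeds roughly a quarter of the slow one, the crossing mainly follows the fast mode. It can still look perfectly clean, or move out of the window altogether. Since changing the polyanion may change that balance, we risk comparing different motions in different samples and discarding the slowest network.

I would collect the sweeps as planned, but fit both moduli together to two Maxwell modes for all five formulations, whether or not they cross, keeping one mode where it fits as well. We should rank by the slower time, bootstrap it across preparations and treat differences within uncertainty as unresolved. If a contender's slow time approaches ten seconds or is poorly constrained, we extend its sweep below 0.1 rad/s before choosing one for synthesis.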